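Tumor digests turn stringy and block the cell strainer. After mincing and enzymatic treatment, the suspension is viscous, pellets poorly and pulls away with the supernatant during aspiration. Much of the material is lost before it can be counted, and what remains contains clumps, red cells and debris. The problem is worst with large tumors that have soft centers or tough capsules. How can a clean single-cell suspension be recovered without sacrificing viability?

The strings are DNA from dead cells, so add DNase I and remove necrotic tissue before digesting.

1. Discard soft centers and tough capsule, then mince the viable rim to 1 to 2 mm and rinse.
2. Digest in 10 mL per gram with 1 mg/mL collagenase and 100 µg/mL DNase I for 30 to 45 minutes at 37°C. Include calcium and magnesium, and avoid EDTA, which blocks both enzymes.
3. Collect released cells and redigest only the remaining fragments.
4. If strings persist, add fresh DNase for five minutes before passing through prewetted 100 and 40 µm strainers.
5. Spin at 300 g for five minutes and remove supernatant by pipette.
6. Lyse red cells in ACK for one to two minutes, then wash.

If debris remains heavy, use a Percoll cleanup, accepting some cell loss.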